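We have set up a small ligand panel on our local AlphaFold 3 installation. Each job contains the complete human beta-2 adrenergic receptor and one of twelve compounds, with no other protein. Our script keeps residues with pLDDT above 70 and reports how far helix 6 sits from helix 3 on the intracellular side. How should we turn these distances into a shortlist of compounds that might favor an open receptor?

A quick ranking could credit a compound with opening that the receptor's own tail produced. AlphaFold 3 can tuck the disordered C-terminus into the empty G protein site, making it a stand-in partner. Your filter would hide that tail while retaining the helices built around it. Nor can you assume the error cancels, since insertion might vary between compounds.

1. Reopen the unfiltered files and tally tail insertions for every compound. There is no established rate to rely on.
2. Shorten the input to just beyond helix 8, guided by crystal structures and the fall in pLDDT. Confirm that this helix still folds and that a nearby endpoint behaves similarly.
3. Rerun every compound and a ligand-free control, using 20 seeds with five models each.
4. Plot the Cα distance from 3.50 to 6.36 against that from 5.58 to 8.47, in generic numbering, alongside known active and inactive structures.

Build the shortlist from these reruns. Remaining opening could reflect training bias, and the open fraction does not measure efficacy, so follow up with recruitment assays.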